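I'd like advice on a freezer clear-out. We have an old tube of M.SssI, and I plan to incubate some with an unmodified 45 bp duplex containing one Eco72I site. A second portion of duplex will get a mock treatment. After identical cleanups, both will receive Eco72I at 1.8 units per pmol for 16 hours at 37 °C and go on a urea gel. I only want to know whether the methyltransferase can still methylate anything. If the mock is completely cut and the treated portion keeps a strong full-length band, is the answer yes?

It is, and your two reactions are enough to show it.

Extra calibration matters when someone wants to certify methylation on both strands. With short duplexes and your digest conditions, a site bearing one methyl group is cut in part, so the surviving band can hold both singly and doubly methylated molecules. You are asking whether any methyl groups were added, and either kind of survivor says that they were.

Carry on as you intended. Take both portions from the same annealed stock, so that they are equally good substrates. After cleanup, put equal amounts of DNA into digests made from one master mix. Load them side by side, with a little undigested duplex to show where full-length strands run.

Look at the mock first. Complete cleavage there shows that the site is intact and that Eco72I had enough time and activity to finish. A clear surviving band in the treated lane then demonstrates methylation, with no correction to apply. If that is what you see, record the M.SssI as still having activity and keep the tube.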